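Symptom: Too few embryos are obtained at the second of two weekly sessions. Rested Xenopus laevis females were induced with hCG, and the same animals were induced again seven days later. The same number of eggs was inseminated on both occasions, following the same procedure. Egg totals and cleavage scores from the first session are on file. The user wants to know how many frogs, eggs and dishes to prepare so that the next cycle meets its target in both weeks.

Second clutches come from an ovary that holds oocytes at all stages, so they are usually about as large as the first. Their eggs may be less fertilisable, however. Assuming a smaller clutch of normal quality therefore leads you to inseminate too few eggs from an ample supply.

1. At the first session, record each female's egg count, N, and her cleavage proportion, p, from about 200 eggs.
2. For day seven, expect N eggs and a cleavage proportion of 0.65 × p. This is the main correction.
3. For E embryos, inseminate E / (0.65 × p) eggs. If p is 0.50 and you need 650 embryos, use 2,000 eggs. Matching the first week takes about 1.5 times the eggs and dishes.
4. If you already use every egg, keep the same number of dishes per female and add females.
5. Use several females and keep their clutches separate, because both size and cleavage vary greatly and some clutches fail.
6. Score cleavage early and fertilise more eggs if required.
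7. Fertilise eggs from rested females with the same sperm on the same day. Poor cleavage in these too suggests a problem with the session.
8. Over several cycles, divide mean second-session cleavage by mean first-session cleavage, and use that ratio in place of 0.65.

The factor is deliberately cautious. The cleavage decline is less certain than the maintained yield and may be milder. Applying it to high starting rates, as often obtained by squeezing, is an extrapolation.

Obtain ethical approval for the schedule and rest the females for three months afterwards, since a second ovulation temporarily raises stress hormone levels further. The evidence is limited to young, well-fed adults given 500 units of hCG per induction, and does not extend to continuous weekly induction, lifelong use or other species.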